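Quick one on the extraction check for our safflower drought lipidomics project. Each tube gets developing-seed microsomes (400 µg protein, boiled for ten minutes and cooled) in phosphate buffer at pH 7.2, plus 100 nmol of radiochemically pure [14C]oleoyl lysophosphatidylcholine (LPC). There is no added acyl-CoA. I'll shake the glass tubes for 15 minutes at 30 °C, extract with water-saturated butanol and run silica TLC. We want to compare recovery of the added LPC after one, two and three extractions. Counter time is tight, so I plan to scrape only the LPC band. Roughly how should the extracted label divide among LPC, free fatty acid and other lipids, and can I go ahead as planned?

Scraping one band works if the label stays in LPC, so I need to consider what could move it. Leaving out acyl-CoA only restricts the ordinary acyltransferase route. Live safflower microsomes could still hydrolyse LPC to free fatty acid, or transfer an acyl group between two LPC molecules to make phosphatidylcholine. With 100 nmol of substrate and 400 µg of protein, that could be substantial.

So I am really relying on the boiling. Could an activity survive it? Some small, disulfide-rich secreted phospholipases tolerate heat, but they attack the sn-2 ester of diacyl phospholipids and do little to ordinary 1-acyl LPC. Any LPC they released from the membranes would be unlabelled. The membrane-bound transacylases and lysophospholipases that matter here should unfold and aggregate during ten minutes of boiling, and I see no good reason to expect much refolding in a short incubation.

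Chemistry alone offers little. Ester hydrolysis is negligible over 15 minutes at pH 7.2 and 30 °C. The acyl chain can migrate between glycerol positions, but the product is still LPC and runs in essentially the same region. Oleate has only one double bond, so appreciable oxidation is unlikely in that time, even among linoleate-rich membranes. Neutral butanol should not transesterify it without an active catalyst, and the starting material is radiochemically pure.

LPC could cling to denatured protein or remain partly in the aqueous phase, but those are the very losses the successive extractions are meant to measure. Counting other bands would not reveal them. Endogenous LPC adds mass without adding counts, and any trace conversion before extraction would affect all three treatments alike.

I expect at least 95% of the extracted label in LPC, with about 1–2% or less each in free fatty acid and other lipids. Those figures are estimates, but I am confident that conversion will be too small to affect the comparison. Go ahead as planned and scrape only the LPC band.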